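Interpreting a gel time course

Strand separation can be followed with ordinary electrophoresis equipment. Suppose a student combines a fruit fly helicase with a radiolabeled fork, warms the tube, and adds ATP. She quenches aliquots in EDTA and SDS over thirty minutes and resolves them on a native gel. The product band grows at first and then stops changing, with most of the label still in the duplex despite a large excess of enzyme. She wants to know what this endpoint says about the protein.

An endpoint is a yield under particular conditions, and those conditions include the order of addition. For some enzymes, exposure to ATP before DNA may about double it. Repeating the original procedure cannot reveal this, because every replicate has the same history.

The essential experiment therefore uses two tubes. In one, enzyme waits with DNA and the reaction begins with ATP. In the other, enzyme waits with ATP and magnesium and the reaction begins with DNA. Give both five minutes at the assay temperature and the same final composition, such as 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. An ATPase-dead mutant should show no gain.

For each lane, divide product by total label and correct for the zero-time background. Fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting an unneeded second phase, and compare the summed amplitudes and the rate constants.

Next, explore the preincubation time and ATP level, bearing in mind that higher ATP may lower activity. The nucleotide lost in advance is approximately basal kcat × enzyme concentration in the premix × time. Test size-exclusion fractions individually, because ATP may disperse oligomers yet also improve monomers. Change the lengths of both the 3′ and 5′ arms, as either can limit yield.

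Single binding events require their own experiment, in which preloaded enzyme receives ATP together with excess single-stranded DNA. A collapse in product indicates that unwinding relied on rebinding. Unlabeled strands intended to prevent reannealing may act as the same kind of trap.

The order effect is established for only one yeast enzyme, and its cause remains uncertain. Should the two tubes agree, the student can turn to reannealing, enzyme decay and ATP exhaustion. Either way, she should state the order, substrate and turnover regime beside each endpoint.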